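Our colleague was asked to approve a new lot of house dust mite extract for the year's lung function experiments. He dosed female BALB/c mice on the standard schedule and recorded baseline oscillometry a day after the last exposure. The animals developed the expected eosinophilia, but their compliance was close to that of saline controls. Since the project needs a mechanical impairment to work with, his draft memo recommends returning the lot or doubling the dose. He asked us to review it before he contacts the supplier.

Judging an extract by oscillometry is customary, but a perfectly good lot would fail this test. Mite exposure typically moves that reading by a mere 3%, which takes well over a hundred mice per group to detect. Partial pressure–volume loops do little better, at around 6%. The same lungs can have lost about 35% of their compliance when measured across their full range after degassing.

He should hold the memo and retest at the current dose, within three days of the final exposure. Each deeply anesthetized mouse gets about five minutes of ventilation on pure oxygen, followed by a terminal five-minute airway occlusion. He should then fill the lungs slowly to 40 cmH₂O, draw them down to −10, and divide volume change by pressure change over 3–7 cmH₂O of the emptying curve.

About four mice per group can reveal a deficit of that size, though this estimate rests on one laboratory and he should check his own scatter. The decision about the lot should follow from that comparison, once leaks and incomplete degassing are excluded.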